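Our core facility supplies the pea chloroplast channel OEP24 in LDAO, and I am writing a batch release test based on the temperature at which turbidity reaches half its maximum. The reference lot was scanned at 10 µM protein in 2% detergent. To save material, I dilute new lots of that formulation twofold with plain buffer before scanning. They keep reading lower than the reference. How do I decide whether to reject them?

The usual practice is to trust dilution because it preserves the detergent-to-protein ratio, but good lots could fail that way. Losing detergent can apparently cost more protection than thinning the protein gains, although micelles remain abundant.

This is unconfirmed for OEP24, so prepare two sets from your reference. Span fivefold in protein at 2% LDAO, and eightfold in both components at your current ratio. Heat them identically. Rising concentration may lower midpoints in the former and lift them in the latter. Judge lots only against a reference matching both concentrations and ramp speed.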